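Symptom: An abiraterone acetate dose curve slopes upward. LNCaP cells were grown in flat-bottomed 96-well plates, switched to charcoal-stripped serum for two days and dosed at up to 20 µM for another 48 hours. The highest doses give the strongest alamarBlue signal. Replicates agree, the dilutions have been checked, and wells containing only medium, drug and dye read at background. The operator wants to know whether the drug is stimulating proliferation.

Measure DNA content or count cells in matched wells at every dose, and let that result decide whether the culture grew. Expect little change or a slight fall, with ATP behaving similarly.

Likely cause: Abiraterone acetate, like enzalutamide, can increase the dye reduced per cell in androgen-deprived monolayers. Fluorescence then climbs with dose although no extra cells are present. The effect needs cells, so background readings in the drug blanks do not exclude it.

Confirmation: Subtract blanks, then divide each readout by its stripped-serum vehicle value. Complete-serum vehicle is the wrong reference because stripping itself lowers all three readouts. Calculate R = relative fluorescence / relative DNA. The dye overstates DNA-estimated cell number by 100 × (R − 1) percent.

Remedy: Rebuild the dose curve from DNA or counts. If R exceeds one across independent repeats, describe the rise as greater reducing activity per unit DNA. Any claim of death needs a dedicated assay.

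This behaviour is documented by only one laboratory, so establish its size in your own cultures.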